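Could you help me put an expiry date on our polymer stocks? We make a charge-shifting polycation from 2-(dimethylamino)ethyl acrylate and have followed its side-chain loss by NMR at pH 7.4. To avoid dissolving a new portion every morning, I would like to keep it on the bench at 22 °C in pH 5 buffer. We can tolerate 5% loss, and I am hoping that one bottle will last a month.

Plan on about three days. Scaling by hydroxide concentration promises a 250-fold slowdown, but this polymer's fast opening phase slows only several-fold. Divide your budget, −ln(0.95) = 0.051, by a provisional initial rate at pH 5 of 0.016 per day, first subtracting any existing hydrolysis.

To justify longer, run NMR in your storage buffer immediately, repeatedly on day one, and daily for at least a week. Plot −ln(fraction intact) against time and fit early and late slopes separately. Spend the budget at the early rate until the bend, and only then at the slower one.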